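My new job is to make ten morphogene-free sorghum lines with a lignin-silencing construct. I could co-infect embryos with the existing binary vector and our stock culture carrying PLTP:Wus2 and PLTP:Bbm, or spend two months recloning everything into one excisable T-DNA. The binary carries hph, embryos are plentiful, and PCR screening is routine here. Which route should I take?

Mixing cultures means that the cells I want will rely on a protein made elsewhere. That becomes a problem if the source makes only enough for itself. It is probably why Axig1:Wus2, which is weak but serviceable in a single vector, can yield nothing when it has to support trait-only neighbours.

That failure requires feeble Wus2 expression, though, and our stock has Wus2 under the strong PLTP promoter, as well as Bbm. It's already the vector that separate delivery calls for, so recloning would solve a problem I don't have.

I'll co-infect in the ordinary way, with both cultures at OD550 0.7 and nine parts trait to one part morphogene. I'll start with 200 embryos, select on 20 mg/L hygromycin, and keep independent plants that have the silencing construct and lack the morphogenes.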